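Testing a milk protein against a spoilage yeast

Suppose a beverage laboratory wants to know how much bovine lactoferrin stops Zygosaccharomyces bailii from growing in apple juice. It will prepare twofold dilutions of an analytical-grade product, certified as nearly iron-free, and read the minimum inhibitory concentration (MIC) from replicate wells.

One product cannot speak for lactoferrin generally. Against Candida and Cryptococcus in defined media, highly pure material can be roughly eight times weaker than dairy powder after the same iron depletion. Whether this holds for spoilage yeasts in juice needs checking, so titrate a second source, preferably one of known activity, on the same plates. If measurable MICs match within replicate variation, note the lot and continue. If they differ, compare untreated, iron-depleted and iron-loaded portions of both to separate iron from source. Select the lot by its MIC in juice.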